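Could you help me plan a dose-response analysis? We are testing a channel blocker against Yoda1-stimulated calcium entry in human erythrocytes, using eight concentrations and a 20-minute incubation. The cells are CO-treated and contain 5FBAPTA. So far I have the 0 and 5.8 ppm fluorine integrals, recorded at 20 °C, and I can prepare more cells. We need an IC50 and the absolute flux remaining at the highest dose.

Remeasure the fluxes before fitting the curve. Your integrals probably leave out something like a third of the chelator-held calcium, in a protein-associated form whose signal disappears at 20 °C. That would understate the residual flux, and could shift the IC50 if the proportional error varies with dose.

1. Repeat the series with time-zero, vehicle and unstimulated samples.
2. End each incubation with calcium-free saline washes, then freeze and thaw the pellet.
3. Acquire at 37 °C with full relaxation. Fit your usual free (F) and bound (B) lines plus the broad component at 7–7.5 ppm (P). This is the essential change.
4. Add a known quantity of 5FBAPTA potassium salt to determine total chelator per liter of cells, C.
5. Compute C(B + P)/(F + B + P), deduct the initial amount and divide by 20 minutes.
6. Subtract the unstimulated flux and fit the inhibition curve.

Avoid a blanket correction, because P's identity and size rest on sparse evidence. Include an ionophore control, in which P should increase. Label your fluxes as net, since calcium pumped back out goes uncounted.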